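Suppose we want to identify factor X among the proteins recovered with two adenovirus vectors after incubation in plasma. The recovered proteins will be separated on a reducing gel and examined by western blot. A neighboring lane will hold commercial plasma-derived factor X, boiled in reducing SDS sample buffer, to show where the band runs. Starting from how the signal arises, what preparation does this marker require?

A western blot band arises in two stages. Denatured polypeptides first migrate through the gel, mainly according to size, and an antibody then reveals the ones it recognizes. A position marker therefore has to supply the right polypeptide, prepared under the same conditions as the samples.

A surface plasmon resonance curve demands more, since native factor X must interact with immobilized particles over successive injections. In that setting, plasma-derived material can disturb the results on certain adenovirus types, and it makes sense to compare portions prepared with and without a factor Xa inhibitor.

The marker in this experiment is boiled in SDS and runs in its own lane. It never meets an intact particle, and its binding to the vectors is never measured. It follows that inhibitor treatment and dialysis would add nothing to its purpose.

Reduce and heat the marker and samples alike, include a molecular weight ladder, and compare the positions of the chain that the antibody detects. Use the commercial factor X as supplied.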